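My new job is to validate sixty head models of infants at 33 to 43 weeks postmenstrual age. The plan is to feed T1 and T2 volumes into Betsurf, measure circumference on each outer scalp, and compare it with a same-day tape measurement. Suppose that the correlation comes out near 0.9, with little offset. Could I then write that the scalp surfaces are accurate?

Two things sit badly together here. The outline is estimated from a blend of sources, and the check reduces it to one number. Blending in a source with weak contrast can push an outline off course in places, while an overall measure of size hardly notices.

T2 is that source for me. It separates a newborn's scalp from its surroundings less well than T1, and probably unsettles the fit. A tape samples just one ring, so a defect at the crown would go unseen, and ten weeks of growth will produce a strong correlation anyway. I could claim that the models track head size, but calling their surfaces accurate would overstate the result.

Nor should I assume that we've picked the best method. With T2 added, Betsurf's typical neonatal scalp error can be nearly twice as large, and its 95th percentile about two and a half times as large. Plain T1 thresholding tends to equal T1-only Betsurf on average while avoiding its biggest excursions, though I must confirm that on our scanner.

I'll generate both of those alternatives and trace three babies at each of four ages. For each baby I'll record the mean, 95th-percentile and maximum boundary distance, measured both ways. Where means are close I'll choose on the tails, and then run the tape comparison on the chosen surfaces.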